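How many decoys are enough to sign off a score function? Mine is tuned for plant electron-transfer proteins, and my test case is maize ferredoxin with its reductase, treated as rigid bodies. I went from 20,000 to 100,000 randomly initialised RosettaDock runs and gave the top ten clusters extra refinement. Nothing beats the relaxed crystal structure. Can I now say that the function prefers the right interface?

No decoy count settles this. Refinement only captures poses within roughly 3–4 Å of a funnel, so your native gets a head start while better-scoring wrong interfaces must be hit by luck. Extra polishing only revisits what you found.

Switch the low-resolution stage to replica exchange in RosettaScripts. Use three temperatures, from mostly bound to mostly unbound, with about 25% swap acceptance. Refine the colder two levels broadly, matching your native protocol. Sign off, provisionally, only when independent runs populate the same regions, replicas keep unbinding and rebinding, and the native remains clearly deepest.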